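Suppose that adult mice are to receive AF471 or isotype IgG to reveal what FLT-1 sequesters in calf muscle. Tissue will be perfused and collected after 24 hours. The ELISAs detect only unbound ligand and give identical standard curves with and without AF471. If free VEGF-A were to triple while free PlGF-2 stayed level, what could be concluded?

Assay interference is the usual first concern, but the matching curves dispose of it.

The real difficulty lies in reading two responses to one intervention as the sizes of two reserves. Ignoring turnover, each response is the reserve multiplied by the efficiency of release. Unequal efficiencies can therefore pass for unequal reserves.

For VEGF-A, which AF471 can displace, the rise would support sequestration without giving the pool's size. PlGF-2, however, resists this antibody on immobilized receptor. Nobody knows why, or whether it does so in muscle, so declaring it unsequestered could overlook a substantial pool.

The PlGF-2 result would be inconclusive: ligands with overlapping sites need not both be freed by a neutralizing antibody. To interpret it, preload FLT-1-coated wells with PlGF-2 at 2 ng/ml for two hours, with VEGF-A wells alongside. Maintain the ligand, add antibody or isotype around the expected muscle exposure for six hours, and measure what survives washing. Clear displacement would point to a small pool or rapid clearance in the animal. Without it, assay the complexes directly or deplete the receptor.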